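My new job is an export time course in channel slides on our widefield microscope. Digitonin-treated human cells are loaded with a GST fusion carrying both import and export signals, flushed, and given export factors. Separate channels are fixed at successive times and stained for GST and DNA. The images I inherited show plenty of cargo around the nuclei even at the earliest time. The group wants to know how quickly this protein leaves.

I will put 0.01% Triton X-100 in both the loading and export mixes. Without a blocker, cargo can adhere to cytoplasmic remnants, survive flushing and pass for exported protein. Widefield blur can spread that glow into my nuclear measurements too.

My instinct is to avoid detergent and use 1 mg/mL BSA, but I cannot assume that would suffice. Trace Triton can clean up slightly better than ten times that much albumin while leaving nuclei closed to antibodies.

After loading for 60 minutes at room temperature, I will wash and add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and the Triton. My readout will be nuclear cargo divided by DNA intensity in at least 30 cells per time.

Since the benefit is unquantified, spare channels will compare Triton with 1% BSA and plain buffer. Integrity must last through loading plus export. Without staining detergent, PARP should be undetectable except in a 0.25% Triton control. Cargo-sized dextran should stay out, and cargo should stay in without export factors. Any leakage means less Triton or 1% BSA.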